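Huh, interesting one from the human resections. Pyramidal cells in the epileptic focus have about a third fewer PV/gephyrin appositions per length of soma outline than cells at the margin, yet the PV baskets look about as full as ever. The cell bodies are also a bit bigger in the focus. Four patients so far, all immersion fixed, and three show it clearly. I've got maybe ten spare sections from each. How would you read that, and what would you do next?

I'd suspect similar numbers of PV terminals spread around larger cells, plus less detectable gephyrin. Size alone would require a 50% longer outline. The synapses may remain, since some somatic PV synapses normally lack detectable gephyrin in mouse cortex, though that's uncertain in humans.

1. Using existing images, count PV boutons, gephyrin puncta and pairs per whole profile. Unchanged pairs suggest dilution, while a smaller fraction of boutons with partners suggests reduced gephyrin.
2. Check neuropil gephyrin and fixation records, because gephyrin is sensitive to fixation and a general drop could be technical. Compare matching layers and depths.
3. Stain two or three sections per region for PV, VGAT and the GABA-A gamma2 subunit, and count appositions without requiring gephyrin. Similar counts in focus and margin would favor retained synapses. Receptor loss opposite preserved boutons would support a real postsynaptic change.

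Save the rest, treat four patients as preliminary, and ask the neuropathologist about dysplasia, since those larger cells could be dysmorphic neurons.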